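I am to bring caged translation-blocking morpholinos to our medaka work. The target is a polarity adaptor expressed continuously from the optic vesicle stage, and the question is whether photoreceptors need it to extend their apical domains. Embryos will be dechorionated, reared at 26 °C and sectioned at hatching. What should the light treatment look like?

By the time of the event I care about, this gene will have been active for days. Silencing a message leaves its earlier output behind, so loss of function trails the silencing. Illuminating on the eve of differentiation could leave enough adaptor for normal growth, and make an essential protein look irrelevant.

In zebrafish the lag approaches a day, probably owing to such carry-over. Photoreceptors there start at about 52 hours post fertilization, and polarity knockdown takes light at about 30, whereas 42 achieves little. I can only suspect the same of medaka, which develop more slowly.

I will establish when differentiation begins at our temperature, then illuminate separate batches 16, 22, 30 and 40 hours beforehand. Staining at onset should show which leads clear the adaptor, and I will adopt the shortest of those that preserves retinal layering.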